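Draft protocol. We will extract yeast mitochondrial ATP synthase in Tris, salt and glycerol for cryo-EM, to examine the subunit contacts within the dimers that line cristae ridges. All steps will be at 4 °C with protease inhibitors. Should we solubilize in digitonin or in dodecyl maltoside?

Comments. Proteolysis is the customary concern, and the cold and inhibitors already address it.

Paired particles in detergent can be artefacts, when extraction lets formerly separate complexes adhere. The β-barrel assembly machinery does this, and 200 mM arginine from solubilization through elution helps keep it single. That treatment makes sense only for unwanted pairs. Yours exist in the cristae before any detergent arrives, and their interface is your subject, so use the conventional gentle extraction.

1. Choose digitonin, since dodecyl maltoside tends to split these dimers.
2. Keep the buffer as drafted, with nothing added to discourage association.
3. Titrate detergent against protein, following dimer recovery on blue-native PAGE.
4. Collect the dimer fraction for grids.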